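A cell biologist would naturally assume that a drug's damage is best measured straight after treatment. Yet with illudin S, vulnerable mutant cells copy DNA almost normally then, and falter some three hours later, probably because the drug must first be activated. Exposure and visible response can be far apart, and a measurement that falls between them finds little.

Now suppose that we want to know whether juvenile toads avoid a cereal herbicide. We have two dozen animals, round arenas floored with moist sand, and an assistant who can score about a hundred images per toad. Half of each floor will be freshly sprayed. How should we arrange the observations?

Again, we know when exposure starts but not when its effect will show, and looking too soon turns "not yet" into "no". The spray is our drug, and the choice of resting place is our delayed response. Crowd those images into the first hour, when some toads haven't even moved, and you can get about 50% occupancy for a product clearly avoided over a day.

That null would be inconclusive, and its confidence interval would say nothing about the evening. The cell biologist can simply wait before measuring, but we don't know the shortest adequate wait, and time of day may also matter. So cover all 24 hours, with infrared after dark, taking one image every 15 minutes. That makes 96 per toad. Sparse scoring shifts the mean by only about a percentage point, whereas a short session can hide the whole effect.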